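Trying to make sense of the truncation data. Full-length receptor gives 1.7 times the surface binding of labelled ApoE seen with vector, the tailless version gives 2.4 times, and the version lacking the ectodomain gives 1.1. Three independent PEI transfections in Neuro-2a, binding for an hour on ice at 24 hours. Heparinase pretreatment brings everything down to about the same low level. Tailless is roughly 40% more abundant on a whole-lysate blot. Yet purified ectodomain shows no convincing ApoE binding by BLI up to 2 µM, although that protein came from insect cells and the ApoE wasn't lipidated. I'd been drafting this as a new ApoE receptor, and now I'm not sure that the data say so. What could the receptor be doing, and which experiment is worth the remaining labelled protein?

My best bet is that your receptor preserves or increases surface heparan sulfate, which then binds ApoE. PEI promotes proteoglycan internalisation, so a protein that slows this loss can beat both vector and your ectodomain deletion at equal PEI doses without raising resting levels. That needs testing in Neuro-2a. It could also carry the chains itself or increase another proteoglycan at the surface. Your data support ectodomain-dependent, heparan sulfate-dependent binding, but don't yet establish a direct ApoE receptor.

Tailless may simply accumulate at the surface through reduced endocytosis. It doubles the increment over vector, and a lysate blot can't tell you whether surface expression doubled too. The BLI is inconclusive, since insect protein may lack suitable chains and lipidation changes ApoE's receptor binding.

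Before spending any ApoE, measure surface receptor and 10E4 staining after parallel PEI and Lipofectamine transfections, harvesting without trypsin. Check that Lipofectamine vector cells stain like untreated cells, and otherwise electroporate. At similar receptor expression, a rise only with PEI, towards untreated levels, suggests protection. Exceeding untreated cells with both supports a true increase. Also blot the receptor with and without heparinase. A smear collapsing to a sharper band suggests it carries chains, which you can confirm by blotting the digested immunoprecipitate with 3G10.

If it does, use the remaining ApoE to compare vector, wild type and an attachment-site mutant, delivered without PEI, each with and without heparinase, at matched surface expression. Loss of the increment in the mutant would identify an ApoE-binding proteoglycan. If it doesn't, run vector and full-length with both reagents, plus untreated cells, with 10E4 staining in parallel wells. Binding that tracks heparan sulfate favours an indirect effect, while excess binding leaves a coreceptor role open and justifies BLI with mammalian ectodomain and unlabelled, lipidated ApoE.

For now, write that it "promotes heparan sulfate-dependent ApoE binding in PEI-transfected cells".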